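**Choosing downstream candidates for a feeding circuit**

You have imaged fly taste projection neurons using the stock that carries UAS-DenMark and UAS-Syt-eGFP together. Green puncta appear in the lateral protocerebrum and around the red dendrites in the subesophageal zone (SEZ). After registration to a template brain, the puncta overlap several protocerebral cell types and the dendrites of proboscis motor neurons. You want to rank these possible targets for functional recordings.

A ranking based on all the puncta could send you after motor neurons that receive nothing from your cells. The reporter can label the SEZ aberrantly, even with a specific driver and consistent brains. Support for this is anecdotal, so measure your own stock's background first. Stain, image and register brains carrying the reporter without Gal4 exactly as you do the experimental ones. In each region, retain only puncta that follow your neurons' branches and clearly exceed the control range, then recalculate the overlaps. Pending that result, prioritize protocerebral candidates and list SEZ targets as unresolved.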